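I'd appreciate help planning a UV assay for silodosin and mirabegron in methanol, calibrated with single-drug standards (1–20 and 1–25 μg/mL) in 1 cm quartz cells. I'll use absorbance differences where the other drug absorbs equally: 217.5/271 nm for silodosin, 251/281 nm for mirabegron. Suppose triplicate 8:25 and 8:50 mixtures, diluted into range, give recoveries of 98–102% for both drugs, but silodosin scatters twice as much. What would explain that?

The likeliest explanation is ordinary measurement noise, which weighs more heavily on silodosin because it is the minor component and is read at a less forgiving wavelength. Recoveries of 98–102% indicate that the cancellation is working for both drugs.

Bringing the 8:50 mixture into range takes at least a twofold dilution, leaving silodosin at 4 μg/mL or less beside up to 25 μg/mL of mirabegron. The subtraction removes mirabegron's average contribution, but the noise in both readings remains. For illustration, an uncertainty of 0.002 absorbance units is 1% of a difference of 0.2, but only 0.25% of a difference of 0.8.

In addition, 217.5 nm is fairly close to methanol's cutoff of about 205 nm. Solvent impurities, dissolved oxygen and cell cleanliness matter more there than at 251 or 281 nm. Small wavelength shifts also disturb the cancellation wherever mirabegron's spectrum is sloping. Pipetting error in diluting a mixture would affect both drugs by the same percentage, so it would not explain the gap.

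Triplicates estimate scatter poorly, and a twofold difference in standard deviation can also arise by chance. I would go ahead with the method, using one lot of spectroscopic methanol for blanks and samples and diluting no further than necessary. Six or more preparations per ratio during validation will show whether silodosin meets your precision limit, typically 2% RSD.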